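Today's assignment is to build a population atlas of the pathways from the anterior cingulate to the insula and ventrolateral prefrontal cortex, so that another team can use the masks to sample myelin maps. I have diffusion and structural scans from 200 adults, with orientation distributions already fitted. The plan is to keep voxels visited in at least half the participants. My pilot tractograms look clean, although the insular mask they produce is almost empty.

In deep frontal white matter, orientation distributions are often dominated by large anterior–posterior bundles, while the lateral cingulate fibers contribute a weak signal that is consistent between people. Streamlines tend to follow the cingulum, forceps minor and anterior thalamic radiation instead. My overlap threshold could thus erase a pathway that macaque tracing supports.

First I will track everyone without modification. If lateral routes are scarce and the intervening orientations point mainly front to back, I will proceed as follows.

1. On the template, I will find the coronal slice at the anterior tip of the cingulate sulcus and draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. I will raise a square on it, extend that equally forward and backward into a cube, and keep the well-aligned white matter.
2. I will align participants in both position and orientation, then sample a few hundred shared directions.
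3. For each voxel v and direction d, I will compute SD(v,d), the standard deviation of amplitude across participants.
4. Within the region in each native space, I will calculate F′(v,d) = F(v,d) / SD(v,d). This is what lets the weak, consistent directions compete.
5. I will floor near-zero deviations before dividing and restore each voxel's total amplitude afterward. Both precautions are untested, so I will compare several floors and both cohort halves. For MRtrix, I must refit spherical harmonics.
6. I will repeat anatomically constrained tracking with the same settings, using probabilistic runs for densities and deterministic runs to inspect the narrow extreme capsule.

Before making masks, I want to see probability shifted toward medial–lateral directions, routes matching tracer anatomy, and gains concentrated in the two targets. Dorsolateral gains are possible, but equal gains everywhere would suggest I had just flattened the distributions. There is no human ground truth, and the benefit with multi-tissue deconvolution or higher b-values is unknown, so the team will get both atlases.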